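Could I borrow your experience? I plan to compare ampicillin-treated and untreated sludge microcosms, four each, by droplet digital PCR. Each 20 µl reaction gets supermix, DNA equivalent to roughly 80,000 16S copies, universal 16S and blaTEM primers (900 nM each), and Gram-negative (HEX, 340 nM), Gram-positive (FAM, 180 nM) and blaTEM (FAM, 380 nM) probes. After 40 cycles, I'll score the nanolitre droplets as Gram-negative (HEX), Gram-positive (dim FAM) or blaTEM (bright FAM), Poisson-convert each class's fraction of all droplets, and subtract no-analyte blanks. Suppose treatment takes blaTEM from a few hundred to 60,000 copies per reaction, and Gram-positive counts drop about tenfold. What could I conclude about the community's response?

A Gram-positive 16S copy is counted only if it enters a droplet, amplifies and leaves that droplet dim in FAM. If the same droplet also contains blaTEM, it becomes bright and is scored as blaTEM. The Gram-positive copy then disappears from the count, while its droplet stays in the denominator.

The size of this loss depends on blaTEM occupancy. A few hundred copies in 20 µl occupy only about 1–2% of droplets, so little is hidden in untreated samples. At 60,000 copies, droplets of 0.85–1 nl average about 2.5–3 copies each, leaving only 5–8% free of blaTEM. Only these can appear dim. An unchanged Gram-positive population would therefore seem to fall roughly 13- to 20-fold, or more if it is abundant enough for the Poisson conversion to magnify the loss. That is sufficient to explain the entire observed drop. Blank subtraction cannot repair it, because blanks contain no such overlap.

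Gram-negative copies also share droplets, since total 16S averages three to four copies per droplet. They remain visible if HEX is scored independently of FAM, but would be lost similarly if every droplet were assigned to just one class.

The supportable conclusion is that blaTEM rose roughly a hundredfold or more relative to 16S input, consistent with selection of its carriers or plasmids. A Gram-positive decline has not been shown, and that group's share could be unchanged or even higher. The existing data can be reanalysed by dividing dim droplets by only those droplets that are not bright, regardless of HEX, before Poisson conversion. With so few eligible droplets and possible competition between 16S templates, the cleaner measurement is to run 16S on more dilute DNA, with blaTEM in separate wells.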